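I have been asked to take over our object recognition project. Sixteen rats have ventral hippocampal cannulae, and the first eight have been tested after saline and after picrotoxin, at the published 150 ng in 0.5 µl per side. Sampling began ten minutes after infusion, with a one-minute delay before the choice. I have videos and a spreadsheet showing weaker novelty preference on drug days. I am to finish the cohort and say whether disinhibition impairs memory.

Before infusing anyone else, I need to see those videos. Although called subconvulsive, this dose can produce seizure-related signs in most rats, even without shock or water restriction, and can reduce sampling. Either could pass for forgetting in my spreadsheet. The evidence comes from one laboratory's male Lister hooded rats, results elsewhere are mixed, and seizures are not a proven cause of the deficit, so I must check our animals.

1. I will rescore for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Signs emerge within 5–30 minutes, so I will watch future rats from infusion onward. Only electrophysiology can exclude nonconvulsive seizures.

2. I will pilot the dose and lower it if signs appear, remembering that even 100 ng can provoke them.

3. I will fix exclusions before further analysis, including convulsive seizures and under 5 seconds of exploration in either phase. I will report signs for every infused rat and ask whether milder ones track the deficit.

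4. I will compare sample exploration and line crossings between treatments. Thirty seconds of sampling is roughly adequate, but reaching it does not cancel a treatment difference.

5. I will compare (novel − familiar)/(novel + familiar) directly between treatments, test the treatment-by-object interaction on raw times, and then examine each object. Extra familiar exploration suggests forgetting, while reduced novel exploration may mean altered novelty processing or salience.

6. I will add counterbalanced muscimol, piloting 250 ng because 500 ng can have nonspecific effects. Our short delay does not guarantee hippocampal independence, since dorsal inactivation can impair performance at one minute. If only disinhibition impairs our rats, I will suspect disruption of connected regions.

A memory claim will be strongest if the deficit survives without signs or reduced sampling. Otherwise, I will write "impaired novelty preference" and name the confounds.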